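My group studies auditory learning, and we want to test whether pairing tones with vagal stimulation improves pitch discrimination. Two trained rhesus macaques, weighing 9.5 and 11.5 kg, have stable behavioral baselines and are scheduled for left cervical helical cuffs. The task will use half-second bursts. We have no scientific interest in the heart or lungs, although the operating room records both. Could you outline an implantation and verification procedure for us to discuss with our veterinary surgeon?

The usual approach is to cuff the intact nerve as in humans and accept a normal impedance, but that can pass an implant containing two nerves. The rhesus sympathetic trunk commonly runs next to the vagus and may be merged with it. You could end up pairing tones with stimulation of both, so separating them matters most.

1. Open the carotid sheath and use blunt dissection and vessel loops to release about 3 cm of vagus.
2. Locate the trunk with magnification and inspect its full exposed course, as the nerves can unite partway along. A missing trunk may be a fused one.
3. Move a separate trunk clear. Where the two are joined, carefully open their shared adventitia or epineurium and ease them apart, preserving the fascicles.
4. Using 2 mm helices, place the two contacts followed by the anchor. Verify that the trunk is outside all three and that impedance is near 2.4 ± 1 kΩ at 1 kHz.
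5. Before closure, test under propofol with unassisted breathing. Apply 30-second trains of biphasic pulses, at 30 Hz and 100 µs per phase, with 30 seconds or more of rest on each side. Your task bursts are unsuitable because the respiratory response needs about 15 seconds to emerge.
6. Raise the current from 0.2 mA and compute 100 × (rate − baseline) / baseline. Accept a reproducible respiratory decrease greater than 20%. Breathing often roughly halves at around 0.8–1.2 mA.
7. Expect the heart to slow by just a few percent, and do not push for more. If it speeds up, check for sympathetic tissue in the coils, reseat and repeat.
8. After about two weeks, use 10-second trains and nasal capnography in the awake animal. Reduced expired carbon dioxide, at roughly 0.5–1 mA, is more dependable than breathing rate. Stop if the animal shows discomfort.

Support for these values and the cardiac warning is limited, so measure each monkey's threshold. Avoid calling the stimulation purely vagal, since sympathetic fibers can run within the vagus itself.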